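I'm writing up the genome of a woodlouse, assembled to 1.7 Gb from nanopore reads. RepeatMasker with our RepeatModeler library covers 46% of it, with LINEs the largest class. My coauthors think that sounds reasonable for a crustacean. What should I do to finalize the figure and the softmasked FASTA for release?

Run standalone Tandem Repeats Finder on a copy with the interspersed repeats hardmasked, starting from `2 7 7 80 10 50 500 -d -h -l 10`. Your tools look mainly for dispersed elements and short motifs, so a believable 46% could omit most satellite DNA. Only searching will show how much.

Merge the new intervals with RepeatMasker's. Report their combined coverage as the total, list the tandem addition separately, and softmask the original FASTA with those same intervals. Describe the LINE share as pipeline-dependent, even if another program matches your interspersed total.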